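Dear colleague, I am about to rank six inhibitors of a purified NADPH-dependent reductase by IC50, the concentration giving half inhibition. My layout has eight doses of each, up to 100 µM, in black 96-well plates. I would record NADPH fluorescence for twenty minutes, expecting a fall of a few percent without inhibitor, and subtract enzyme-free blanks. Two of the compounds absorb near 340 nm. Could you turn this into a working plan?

Each slope you record will combine NADPH consumed by the enzyme with any other change in the well's fluorescence. Subtraction isolates the enzyme's share only if the blank reproduces those other changes, and a shallow slope leaves little room for mismatch.

When the enzyme AKR1C3 reduces etiocholanolone, some blanks fall faster than the reactions, particularly at high doses of indomethacin. Activities come out negative or far above 100%, and there is no IC50, although the uninhibited assay yields a Michaelis constant. Whether that extends to your reductase is an open question, but it would wreck your ranking, so proceed as follows.

1. On one plate, run replicate wells with and without enzyme at zero, middle and top doses, using your planned substrate concentration and equal solvent. Include all six compounds, since your small slopes justify checking even those that don't absorb.
2. Compare the blanks' starting brightness across doses. Then compare their drift and scatter with the uninhibited rate.
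3. If brightness is equal and drift and scatter are small, run your fluorescence layout as planned.
4. If a compound only dims the signal steadily, first try an NADPH calibration curve at each dose, and verify a few wells by measuring product.
5. If blank drift swamps or outruns the reaction, measure separated product, because no rescaling repairs a negative rate. Gas chromatography–mass spectrometry works for the AKR1C3 reaction. Choose a separation suited to your own product.
6. For that assay, find how long product accumulates linearly and stop all incubations within that time. Include enzyme-free blanks and solvent-matched uninhibited controls, add an internal standard, and quantify against product standards.
7. Calculate activity as 100 × (blank-corrected product with inhibitor)/(blank-corrected product without it), and fit against log dose.

Run the comparison plate first, and let it decide the readout for each compound.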